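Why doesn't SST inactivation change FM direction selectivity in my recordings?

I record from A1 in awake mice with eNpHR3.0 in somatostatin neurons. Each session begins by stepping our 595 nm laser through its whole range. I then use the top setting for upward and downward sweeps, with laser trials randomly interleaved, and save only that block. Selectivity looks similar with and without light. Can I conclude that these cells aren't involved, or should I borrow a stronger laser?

Treat the result as unresolved, and try less light first. Awake cortex needs inhibition to keep recurrent excitation stable. Suppressing it too strongly can wipe out auditory responses and leave irreversible bursting, so your opening power series may have changed the circuit. Somatostatin cells seem to sharpen direction selectivity by restraining ongoing recurrent activity. Once that activity is disrupted, inactivating them may do little. Randomization doesn't help, since both trial types inherit the change, and you have no earlier recording to rule it out.

Repeat the experiment, ideally in mice that have never been illuminated:

1. Save spontaneous and sound-evoked activity before any light. Look for sustained firing. Sparse activity with bursts can also come from bleeding, drilling heat, or repeated penetrations.
2. With no sound playing, raise brief pulses from a dim start. **Stop at the first clear rise in firing and keep that intensity.** About 1–3 mW/mm² at the surface can suffice, but titrate every mouse, because brightness doesn't tell you how strongly cells are silenced.
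3. Compute 100 × (on − off)/off for spontaneous population firing. A working range is 25–100%. Match it if you compare interneuron types.
4. Interleave trials using sweeps of roughly 5–40 octaves/s. Start the light 500 ms before each sound and end it 300 ms after the sound finishes.
5. Subtract each condition's baseline from the 200 ms preceding sound, and set negative responses to zero. Compare |U − D|/(U + D), with U and D the upward and downward responses.
6. Compare light-off rates, burstiness, and evoked responses before calibration, after it, and at the end.

That last check matters because the lasting change is one lab's unquantified observation, results elsewhere are mixed, and the masking of tuning effects is an inference. Expect only a partial loss of selectivity, since some may be inherited from subcortical inputs. Even in stable cortex, a null under partial suppression cannot exclude a role.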